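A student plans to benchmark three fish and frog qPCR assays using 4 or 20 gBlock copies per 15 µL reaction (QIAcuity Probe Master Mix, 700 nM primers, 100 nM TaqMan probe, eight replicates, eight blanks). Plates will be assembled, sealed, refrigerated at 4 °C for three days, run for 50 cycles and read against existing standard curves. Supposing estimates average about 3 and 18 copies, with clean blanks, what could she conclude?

If this benchmark gave a wrong answer despite clean blanks, the unseen step would most plausibly be the three-day wait. Blanks reveal contamination, but cannot reveal lost template or weakened amplification, and the existing curves did not share the storage.

Reagent deterioration would have to delay amplification by about one cycle to halve the estimates. That is unlikely here. The hot-start polymerase stays inactive in the cold, limiting primer-dimer extension and probe cleavage, and primers and probes are stable for days in a sealed, dark plate. Template could also adsorb to plastic, which matters at a few copies, but substantial loss should produce much lower means and frequent negative wells. Estimates of 3 and 18 correspond to delays of only about 0.4 and 0.15 cycles.

Those shortfalls need no special explanation. Poisson sampling alone gives an eight-well mean a standard error of roughly 0.7 copies at the lower level and 1.6 at the higher, so both results lie within about 1.5 standard errors of nominal, before any calibration error. Even an occasional negative is expected, since about 2% of four-copy wells receive no template.

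She could reasonably conclude that all three assays still detect and approximately quantify these low inputs after three days at 4 °C, with no evident contamination or practically important deterioration. A freshly assembled comparison plate would be needed only to measure a small storage effect.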